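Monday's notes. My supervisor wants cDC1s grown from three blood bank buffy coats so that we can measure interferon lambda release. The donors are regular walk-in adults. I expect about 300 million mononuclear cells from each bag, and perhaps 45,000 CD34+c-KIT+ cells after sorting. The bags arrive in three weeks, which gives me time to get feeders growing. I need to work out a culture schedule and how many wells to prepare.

Progenitors circulating in unmobilized adults depend heavily on their stromal support. Cytokines by themselves may produce no expansion, and purely OP9-derived feeders give little. That rules out copying a cord blood schedule. I will go directly onto human marrow mesenchymal stromal cells (MSCs), keeping OP9-hDLL1 for Notch. That should mean around a hundred cells out per cell in, about tenfold better than with parental OP9, and more of them cDC1-like.

At 1,000 progenitors each, I need 45 round-bottom wells per donor. On day −1, each gets 2,250 MSCs (16 Gy) and 750 OP9-hDLL1 (30 Gy) in IMDM with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol. On day 0, I wash and add the progenitors. My cytokines, in ng/mL, are FLT3L at 100, SCF, TPO and GM-CSF at 5 apiece, IL-7 at 1 and M-CSF at 0.5. Half-changes follow weekly.

These conditions come from one lab, and outcomes elsewhere vary. I will make the first bag a pilot, include OP9 controls, and count XCR1+CLEC9A+ cells between days 14 and 21. Only sorted cells will go into the interferon assay.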